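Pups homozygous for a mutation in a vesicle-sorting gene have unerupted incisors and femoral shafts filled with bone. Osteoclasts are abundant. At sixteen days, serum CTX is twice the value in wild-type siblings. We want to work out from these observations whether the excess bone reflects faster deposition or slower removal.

The telling detail is that abundant osteoclasts have failed to clear a marrow cavity. Let N be their number and r the resorption per cell. In a simplified model with equal clearance, CTX is proportional to N × r. Doubled CTX is thus compatible with very small r if N is large enough, a likely though unproven explanation.

Now let s be TRAP secretion per cell. TRAcP 5b follows N × s, so CTX/TRAcP 5b follows r/s. A sorting defect may lower both terms and conceal itself.

We must therefore measure r where N can be counted. Lacking marrow, use spleens from about six pups per genotype. Differentiate the cells on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL, counting multinucleated TRAP-positive cells in parallel wells. For each pup, r = resorbed area/osteoclast count.

Compute R = mean mutant r/mean wild-type r, with its confidence interval, against a margin fixed earlier from wild-type spread. An interval below it demonstrates defective resorption, while one containing it requires more pups. One above it shows intrinsic function, leaving deposition to be tested with calcein.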